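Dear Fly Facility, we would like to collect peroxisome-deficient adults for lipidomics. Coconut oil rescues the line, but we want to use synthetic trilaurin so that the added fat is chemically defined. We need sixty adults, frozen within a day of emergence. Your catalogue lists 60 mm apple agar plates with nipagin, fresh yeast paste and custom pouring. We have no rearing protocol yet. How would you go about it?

Thank you for the details. You are replacing a mixture with one component, in fragile animals, on a medium that carries a stress of its own. Success with the mixture may not transfer in those circumstances, because any slight harm from the replacement can combine with that stress and cancel the gain.

In your case the medium's contribution is nipagin, which can be toxic to mitochondria, and your line's mitochondria are already compromised. Coconut oil rescues in its presence, whereas synthetic trilaurin can lose its entire benefit. We can't say for certain that the interaction is mitochondrial, as impurities or microbes might contribute. Either way, our catalogue plates could leave you short of adults and blaming poor absorption.

We suggest a pilot on fresh agar poured with and without nipagin, before any work on emulsifiers or other fats. Each agar would carry unsupplemented paste, trilaurin at one fixed dose, and 5% coconut oil. We would seed five plates of 25 first-instar larvae per condition, for both mutants and healthy controls, and track mould as well as emergence. The healthy flies should reveal any harm from the preparation, while unsupplemented mutants will tell us whether omission helps by itself. If trilaurin outperforms its matched control without nipagin, we will rear all your lipidomics groups on that agar.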